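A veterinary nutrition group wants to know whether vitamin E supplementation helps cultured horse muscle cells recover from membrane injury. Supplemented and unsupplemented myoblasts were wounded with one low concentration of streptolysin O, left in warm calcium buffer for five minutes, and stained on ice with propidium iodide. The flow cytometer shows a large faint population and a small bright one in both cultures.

Suppose a cell retains n open pores when dye arrives. Before staining saturates, its fluorescence is approximately F = B + knt, where B is background, t is staining time and k describes uptake per pore.

Complete repair means n = 0, so F = B. The valley lies well above B, however, and cells with small n fall beneath it. Partial failure thus displaces the faint peak or adds intermediate cells while the bright count barely changes.

The boundary consequently belongs where background ends. Fix it at the 99th percentile of viable no-toxin cells, checking both cultures. If P₀ percent exceed it without toxin and P percent with toxin, the incompletely resealed percentage is 100 × (P − P₀)/(100 − P₀).

Next, n starts higher with more toxin and falls during recovery. Given few pores and ample time, both cultures may reach zero. Compare them after one to two minutes across roughly 50–300 ng/ml, confirming equal wounding without calcium.

Residual pores are an inference, and experience across labs is inconsistent. Test the prediction in your myoblasts with histogram overlays and microscopy.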